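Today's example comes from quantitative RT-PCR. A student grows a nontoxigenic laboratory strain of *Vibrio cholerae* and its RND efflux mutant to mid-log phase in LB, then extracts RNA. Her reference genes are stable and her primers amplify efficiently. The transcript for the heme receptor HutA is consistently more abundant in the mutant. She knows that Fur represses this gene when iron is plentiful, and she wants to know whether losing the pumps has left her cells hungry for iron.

Put more Fur targets on the plate, and run them in four strains: the parent, the mutant, and a *cpxR* deletion of each. I would amplify *irgA*, *tonB1* and *vibF* beside *hutA*, with *cpxP* to follow envelope stress. Normalize to the reference genes, then divide mutant by parent within each background.

Why go to that trouble? Losing efflux activates Cpx, apparently because vibriobactin is retained, and CpxR drives up *hutA*. Even flawless PCR cannot tell you which regulator produced a transcript. Under these conditions, expect *hutA* to be the only Fur target that rises, and expect the gap to close without CpxR. She would then report no evidence of iron limitation in LB, leaving other media an open question. Fur derepression would instead keep several targets high even without CpxR.

Some of you want to add iron and watch the transcript fall. But iron also shuts down Cpx in this mutant, presumably by repressing siderophore production, and deleting *vibF* shuts it down too. Both hypotheses predict your result, so it cannot choose between them.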